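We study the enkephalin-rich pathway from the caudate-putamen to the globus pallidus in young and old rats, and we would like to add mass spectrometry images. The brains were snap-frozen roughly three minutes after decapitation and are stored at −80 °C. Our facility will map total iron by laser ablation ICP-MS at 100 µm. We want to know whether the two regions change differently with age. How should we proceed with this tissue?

Section the brains you already have with a clean, nonsteel blade, because stray iron is the main avoidable threat to this measurement. Keep the thickness constant, mount on slides checked for background, and air-dry without fixing or washing.

Your collection method is appropriate. Freezing alone becomes a problem when the targets are labile neuropeptides, since peptidases cut them after death and can become active again as sections thaw. Imaging the enkephalins themselves would call for heating fresh brains to 95 °C beforehand. You are measuring total iron, however, and cutting a peptide or protein neither creates nor destroys iron atoms. You need no heat treatment and no new animals.

Ask the facility to run matrix-matched iron standards and blanks, and to alternate young and old samples while monitoring drift. Outline both regions using adjacent stained sections at matched levels. Calculate one mean concentration per region per rat, then test the interaction between age and region, accounting for the paired measurements within each animal.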